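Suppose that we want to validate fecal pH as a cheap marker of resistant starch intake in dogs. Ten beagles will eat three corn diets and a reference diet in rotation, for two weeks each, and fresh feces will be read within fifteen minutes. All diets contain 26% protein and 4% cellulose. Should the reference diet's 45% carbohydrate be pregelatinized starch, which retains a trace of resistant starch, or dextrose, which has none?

Fermentation after collection is the familiar threat to a pH reading, but fifteen minutes allows little of it. More important is that the zero point is made by filling nearly half the diet with something else. A substitute given in bulk can have effects of its own, and these get attributed to the absence of whatever it replaced.

At about 45%, dextrose can give dogs diarrhea, probably by drawing water into the intestine. Fecal pH can then rise by a unit or more, with low short-chain fatty acids and altered microbiota. Our marker would seem to detect starch while really detecting illness. Among tolerated diets, a fourfold range of resistant starch, roughly 0.5–2%, may barely move total fatty acids or microbiota.

Choose the pregelatinized starch, and assay the finished food to account for the trace. Laboratories report mixed results with sugar controls, and the starch version is not proven either, so pilot it for tolerance. Before examining pH, tabulate stool score, fecal dry matter, intake and weight change by diet, aiming for 3.5–4 on a scale from 1 (liquid) to 5 (hard). Fit the calibration only to diets that the dogs tolerate.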